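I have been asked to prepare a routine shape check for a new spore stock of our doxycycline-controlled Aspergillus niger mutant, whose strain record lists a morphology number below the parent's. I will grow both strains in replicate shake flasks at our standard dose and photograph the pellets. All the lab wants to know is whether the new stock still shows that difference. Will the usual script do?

I would distrust morphology number if I were looking for recovery across doses, where better aspect ratio and lower solidity can cancel each other. But I have one dose, and I am checking a difference between strains that this score is already known to register. Nothing here calls for more.

I'll confirm the outlines, run the usual script with identical settings for both strains, and compare the flask means. If the mutant sits clearly below the parent, I'll record that the new stock shows the expected shape difference.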